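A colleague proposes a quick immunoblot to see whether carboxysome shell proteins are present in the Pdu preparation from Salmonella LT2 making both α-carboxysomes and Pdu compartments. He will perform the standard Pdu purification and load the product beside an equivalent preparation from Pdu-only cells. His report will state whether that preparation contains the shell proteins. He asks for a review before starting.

The plan is sound. Relying on one purification causes trouble in this strain when the aim is to catalogue encapsulated enzymes, because the Pdu and carboxysome methods each recover only their own enzyme's activity at detectable levels. That aim would require both methods, with both enzymes assayed in each product. His question concerns the Pdu preparation itself, and he makes no claim about particles it leaves behind. The blot examines exactly that material, while the Pdu-only lane checks for antibody cross-reaction. He should go ahead as proposed.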